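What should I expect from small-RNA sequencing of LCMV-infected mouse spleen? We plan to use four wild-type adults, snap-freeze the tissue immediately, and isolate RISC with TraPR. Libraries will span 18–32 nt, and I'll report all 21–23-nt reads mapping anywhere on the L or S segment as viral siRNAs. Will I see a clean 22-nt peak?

Most people would worry about RNA decay during collection, but immediate freezing largely takes care of that.

The weaker link is giving one name to everything within an interval. Molecules of different origins can fall in the same interval, and their sum then overstates the one you came for. Someone screening fungi for the hormone auxin can find a spot at just the right height on a plate, only to see it stain the wrong colour.

That reasoning can't predict your histogram, but the pattern in LCMV-infected spleen is known. Expect a dominant 20-nt species, and probably no 22-nt peak. It consists of a non-templated G followed by 19 terminal nucleotides, probably comes from viral mRNA 5′ ends, and also occurs without Dicer. TraPR actually enriches it. Its 21-nt relatives fall inside your window, so your figure would run high by an amount you'll have to measure.

Map with STAR in local mode against host plus complete viral segments, requiring 16 matched bases. Accept up to three soft-clipped bases and add them back to the length. Flag terminal reads with the extra G, remembering that it shows as a trailing C in reverse-strand records. Count those separately, and leave the termini unmasked, since likely siRNAs concentrate there as well. Give totals with and without flagged reads, and if there's no 22-nt peak, call the remainder candidate siRNA-sized reads.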